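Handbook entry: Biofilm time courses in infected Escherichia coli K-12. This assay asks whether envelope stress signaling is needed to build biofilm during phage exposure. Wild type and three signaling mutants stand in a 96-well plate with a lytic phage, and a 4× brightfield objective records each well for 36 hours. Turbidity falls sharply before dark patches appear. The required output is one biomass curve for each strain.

Do not simply total the dark patches. Following lysis, strains with little matrix can gather into large aggregates absent from wild type. These could supply most of a mutant's signal and conceal its defect.

1. Include a matrix-null strain, with and without phage, throughout the run. This is the essential step, because blanks and uninfected wells may never contain the aggregates. Use synthesis deletions covering every redundant matrix, since regulatory mutants may still make some.
2. Invert, normalize local contrast, Gaussian-blur, apply a single fixed threshold, and median-filter the mask. This favors compact colonies.
3. Compare connected objects in infected null wells with wild-type biofilms over time. The false objects may be the biggest, so speck removal will miss them. The filter has little testing across species and phages, so omit it if the null forms nothing.
4. Set a maximum area that rejects aggregates but keeps mature wild-type colonies. Derive it from your own images and use it in every well, so that scores are comparable.
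5. Add up inverted intensity within the retained mask to obtain biomass. Record rejected aggregates separately, because they are a real phenotype.
6. Test wells not used for tuning before locking the settings. Infected nulls should read near zero, while fused wild-type colonies and small mutant colonies should remain. Try neighboring cutoffs to show that the conclusion is stable.
7. Confirm the strain order with a matrix stain or gene reporter, since a filter designed to remove mutant objects cannot itself establish a defect.
8. Switch to matrix labeling if films are confluent or sizes overlap, because area then cannot distinguish the objects. If true communities are very large, also drop local normalization, which would suppress them. Fit a Gaussian mixture to the intensities, subtract its lowest component mean, and threshold at a fixed value.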